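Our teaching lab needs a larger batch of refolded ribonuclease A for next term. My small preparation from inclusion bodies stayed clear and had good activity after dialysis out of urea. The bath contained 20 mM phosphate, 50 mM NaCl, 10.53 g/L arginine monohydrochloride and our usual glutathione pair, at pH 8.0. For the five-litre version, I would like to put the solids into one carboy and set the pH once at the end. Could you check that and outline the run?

Yes, one adjustment at the end is fine. I would hesitate only with arginine free base, which drives lightly buffered phosphate up to pH 10 or a little above. Acid added afterwards can then strip out alkalinity that was helping the protein stay soluble. Your monohydrochloride does not raise the pH like that, and your small batch already folded at 8.0.

Dissolve the phosphate, NaCl and 52.65 g of the arginine salt in about 4.5 L and chill it. Add your usual glutathione just before use, set pH 8.0 and top up to 5 L.

Bring the urea down as you did before, keeping the protein within 0.5 mg/mL. Use the same tubing width and sample-to-bath ratio so that denaturant leaves at a similar rate. Give it about 16 hours in the cold and another 6–12 hours in newly made buffer.

Afterwards, spin out any precipitate, run a non-reducing gel and check activity against your earlier preparation. Confirm that a little of the enzyme tolerates the storage buffer before exchanging the class supply.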